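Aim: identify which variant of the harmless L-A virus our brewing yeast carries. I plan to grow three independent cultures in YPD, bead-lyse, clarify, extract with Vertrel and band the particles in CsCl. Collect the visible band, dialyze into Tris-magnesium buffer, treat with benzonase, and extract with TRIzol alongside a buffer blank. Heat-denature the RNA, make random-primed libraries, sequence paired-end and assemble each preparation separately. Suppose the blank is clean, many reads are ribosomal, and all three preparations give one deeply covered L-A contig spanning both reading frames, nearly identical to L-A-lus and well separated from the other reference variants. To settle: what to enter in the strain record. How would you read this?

The ribosomal reads catch my attention first, since they might suggest that the purification failed. A yeast cell holds roughly 200,000 ribosomes against perhaps thousands of L-A particles, with broadly comparable amounts of RNA in each. Even slight carryover, partly shielded from benzonase by ribosomal proteins, could therefore supply many reads. That costs depth, but the viral genome is only about 4.6 kilobases, so roughly 10,000 read pairs would cover it several hundred times. The deep coverage shows that enough remained.

Could the treatment have destroyed or hidden the relevant RNA? Benzonase digests double-stranded RNA, but it is too large to pass through the pores of intact capsids. Rapid reannealing after heating could hinder priming, yet recovery of both reading frames shows that this was not limiting. Missing terminal bases would matter little beside several kilobases of coding sequence.

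I also wonder whether the assembly could have blended variants. Recognized L-A variants differ at very roughly a tenth to a quarter of their positions, which means many differences per read. An abundant second variant should therefore produce separate contigs, and three independent assemblies are unlikely to create the same mosaic closely matching one reference. A rare second variant remains possible, but would not change the identity of the one recovered. Reagent contamination is a poor explanation given the clean blank and deep coverage from every preparation. Finally, the name does not establish a killer phenotype, which depends on a separate M satellite, but the aim is only to identify L-A.

I would enter the strain as carrying L-A-lus, identified by sequencing particle-associated RNA across both reading frames in three independent cultures. The risk of misassignment looks small, and I am confident in that entry without further work.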